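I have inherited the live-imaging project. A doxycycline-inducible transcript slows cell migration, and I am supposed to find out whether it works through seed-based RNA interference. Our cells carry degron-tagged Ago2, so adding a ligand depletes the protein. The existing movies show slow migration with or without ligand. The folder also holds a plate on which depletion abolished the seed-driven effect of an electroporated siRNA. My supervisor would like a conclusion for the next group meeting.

What does that plate tell me? It shows that an electroporated duplex needs Ago2. My transcript is made continuously inside the cell, and expressed RNAs can go on repressing after Ago2 loss has disabled a synthetic one. Other Argonautes could carry the effect, since seeds need no slicing. Perhaps steady production helps load them, though that is unproven. Using a degron leaves those proteins in place just as a knockout does.

So I need two established seed-acting shRNAs and a scramble in a comparable inducible vector. I will match selection, doxycycline timing and ligand exposure, confirm expression, and score everything against its negative control separately with and without ligand. Reports are sparse and differ between labs, so I have to see how our line behaves.

I will analyze the hairpins first. Only if depletion cancels their effects while the transcript still slows migration can I argue against RNAi. Should they stay active, I will deplete additional Argonautes, watch Ago4 and repeat. At the meeting, I can say that the phenotype survives Ago2 depletion and its mechanism is open.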